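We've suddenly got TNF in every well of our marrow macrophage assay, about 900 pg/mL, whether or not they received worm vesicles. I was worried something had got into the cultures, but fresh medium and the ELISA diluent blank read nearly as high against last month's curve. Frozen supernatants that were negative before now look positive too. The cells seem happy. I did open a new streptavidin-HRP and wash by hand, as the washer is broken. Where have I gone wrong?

This is almost certainly ELISA background, since even the diluent reads high.

- Hand washing is likeliest, leaving conjugate behind. Wash five times with 300 µL, soak for 30 seconds each, and tap out hard.
- The new streptavidin-HRP may be too concentrated. Check that lot's dilution and titrate it.
- The TMB may be contaminated. Replace it if blue, and use a clean reservoir.

Run blanks and a top standard with your current conjugate dilution and two- and fourfold weaker, comparing usual and thorough washing. Include TMB-only wells and any old conjugate. If nothing helps, make fresh block and buffers.

Then rerun your supernatants with fresh standards on the same plate. Last month's curve doesn't transfer, so that 900 pg/mL isn't meaningful.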